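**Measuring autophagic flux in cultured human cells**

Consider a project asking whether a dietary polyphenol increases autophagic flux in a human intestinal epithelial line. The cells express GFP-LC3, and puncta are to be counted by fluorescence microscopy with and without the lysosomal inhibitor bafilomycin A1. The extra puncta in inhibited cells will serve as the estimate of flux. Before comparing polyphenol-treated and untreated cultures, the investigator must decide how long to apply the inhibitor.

Most people would first run a time course in wild-type cells and choose the exposure with the strongest accumulation. This shows that the assay has a signal, but not that the entire signal depends on autophagy. That question requires cells that carry the same reporter and cannot form autophagosomes.

The amoeba Dictyostelium illustrates the difficulty. In cells expressing GFP-Atg8, 1 μM concanamycin B needs about two hours to clearly block flux. The same exposure mildly changes puncta numbers in the autophagy-null atg1 knockout, a response that cannot be canonical flux. One hour produces neither a clear block nor a clear change in the null. Work in the amoeba should therefore start with a compromise of 1.5 hours, or with one hour of EDTA-free protease inhibitor cocktail at 2.5 times the recommended concentration.

It is not established that human cells respond similarly to bafilomycin, and the amoeba timings should not be copied. The exposure is set by a pilot in the cells at hand.

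1. Obtain a derivative of the epithelial line that cannot form autophagosomes, and express the same GFP-LC3 construct in it.
2. Treat wild-type and null cells with the planned bafilomycin dose or vehicle for more than one duration. Include cultures with and without the polyphenol.
3. Count puncta per cell under identical imaging and detection settings, in independent repeats.
4. For each line, condition and time, calculate the drug-induced change as the mean count with bafilomycin minus the mean count with vehicle. Raw counts in the null do not answer the question.
5. Compare the null's change with the wild-type effect to be interpreted. It matters when it is appreciable relative to that effect.

Where the null barely responds, timing by wild-type accumulation is sound. Where it responds at longer exposures, accept an incomplete block and relative estimates, and run the polyphenol comparison at an earlier time that still gives measurable wild-type accumulation.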